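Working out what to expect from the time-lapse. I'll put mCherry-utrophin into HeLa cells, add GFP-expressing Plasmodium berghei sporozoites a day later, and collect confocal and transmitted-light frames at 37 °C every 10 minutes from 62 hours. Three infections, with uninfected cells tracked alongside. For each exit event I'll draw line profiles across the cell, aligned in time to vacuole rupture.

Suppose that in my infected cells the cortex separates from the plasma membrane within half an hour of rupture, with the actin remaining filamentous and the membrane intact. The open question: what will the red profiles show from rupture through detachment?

Let's draw what the red channel sees. Assuming the usual utrophin actin-binding domain, we have a probe that marks filaments, plus a faint unbound pool. Before rupture, a line across the cell gives two cortical peaks at the edges and a trough over the parasite. If the cortex stayed attached, those peaks would follow the outline throughout. If it depolymerised, they would dissolve into diffuse signal.

Could rounding fool us? It also moves the peaks inward, and can shift the cortex out of focus. But we have transmitted light to locate the edge, so we can measure each peak against that boundary. A submicron gap would be hard to resolve, whereas a cortex collapsing by micrometres would be clear. Rounded uninfected cells should keep their rim, and bleaching would dim the signal without relocating it.

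We might also wonder whether HeLa cells behave like hepatocytes. They support parasite development through detachment, and since we have assumed separation in these cells, that question affects only how far we generalise.

So we expect the edge peaks to weaken and move inside the cell outline within about three frames of rupture. Because the actin remains filamentous, the signal should persist as distinct internal peaks, probably gathering into irregular clumps among the green merozoites. By detachment, we should see a rounded, intact cell with little or no red rim and concentrated red structures inside. Ten-minute sampling will show that transition, though perhaps only as one or two steps.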